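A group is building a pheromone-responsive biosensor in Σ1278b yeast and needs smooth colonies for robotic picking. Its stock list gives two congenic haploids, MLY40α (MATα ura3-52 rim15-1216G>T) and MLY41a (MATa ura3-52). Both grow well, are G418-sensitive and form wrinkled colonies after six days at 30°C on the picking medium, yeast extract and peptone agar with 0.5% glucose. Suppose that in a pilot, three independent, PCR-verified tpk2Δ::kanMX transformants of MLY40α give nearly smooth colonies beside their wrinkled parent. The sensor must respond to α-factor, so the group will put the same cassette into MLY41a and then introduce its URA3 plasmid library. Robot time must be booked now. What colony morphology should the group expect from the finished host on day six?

Three independent, verified transformants make a stray mutation an unlikely explanation for the smooth pilot colonies. The result also makes sense, because Tpk2 promotes expression of Flo11, the adhesin needed for wrinkling. However, all three inherited the same parental background, so their agreement tells us only what the deletion does in MLY40α.

The cassette now goes into MLY41a. That strain is G418-sensitive and congenic, so selection and targeting should work as before. Its mating type lets it respond to α-factor, but there is no pheromone in the stated picking medium. The URA3 library will restore uracil synthesis, which should matter little on yeast extract and peptone.

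That leaves the rim15 allele, which the new host lacks. Nucleotide 1216 is the first position of codon 406, where a change from G to T could create a stop, early in a very large protein. The notation alone does not prove that, but loss of function is a reasonable suspicion. The smooth pilot strain was therefore probably a double mutant, whereas the finished host will have working Rim15.

Would that matter when both parents wrinkle? Their similarity shows only that the allele is tolerated while Tpk2 is present. Protein kinase A, of which Tpk2 is one catalytic subunit, restrains Rim15. As the modest glucose supply runs out, Rim15 helps launch starvation responses that can support colony structure. Deleting TPK2 in MLY41a should weaken one input to wrinkling while leaving this other input available, perhaps even more active. The pilot strain probably had no such compensation.

Reduced Flo11 might still be enough to smooth the colonies by itself. But the pilot never tested that, and six days on low glucose gives a starvation response plenty of time to act.

I would expect the finished host to remain wrinkled on day six, probably less strongly than its parent, and would not book robot time that depends on smoothness. The one check is to grow MLY41a tpk2Δ beside the pilot strain for six days on picking medium before introducing the library. I am only moderately confident, since the compensation is inferred.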